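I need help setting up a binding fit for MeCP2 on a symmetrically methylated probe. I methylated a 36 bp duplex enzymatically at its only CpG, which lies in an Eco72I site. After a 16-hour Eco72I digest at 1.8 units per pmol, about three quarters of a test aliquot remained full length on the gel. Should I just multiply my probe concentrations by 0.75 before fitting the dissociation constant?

That factor could be as low as about 0.5. Under your conditions, Eco72I cuts only roughly half of duplexes methylated on a single strand, whichever strand it is, so others remain in your full-length band.

Because that figure is approximate, digest synthetic unmethylated, top-methylated, bottom-methylated and fully methylated probes alongside yours. Confirm that the first is completely cut and the last resists, then measure the hemimethylated fraction cut, h. Your symmetric fraction lies between 1 − 0.25/h and 0.75. With that much uncertainty, remethylate or order a fully methylated probe before measuring affinity.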